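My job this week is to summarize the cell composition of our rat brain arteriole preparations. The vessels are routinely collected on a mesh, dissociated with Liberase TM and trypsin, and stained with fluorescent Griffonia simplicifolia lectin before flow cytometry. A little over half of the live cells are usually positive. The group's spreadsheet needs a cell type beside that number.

Writing "endothelium," as I would for mouse brain, would probably name the wrong cells and inflate endothelium about twofold or more. In these digests, the lectin stains smooth muscle and spares CD31-positive cells. I will enter "Lectin-positive cells, presumptive vascular smooth muscle (%)."

Evidence is limited and labs disagree, so I will co-stain for CD31 and CD11b. If the populations separate, I will count lectin-positive cells lacking both markers as a percentage of live singlets, then confirm Acta2 and Myh11 enrichment after sorting. My endothelial count will come from CD31.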